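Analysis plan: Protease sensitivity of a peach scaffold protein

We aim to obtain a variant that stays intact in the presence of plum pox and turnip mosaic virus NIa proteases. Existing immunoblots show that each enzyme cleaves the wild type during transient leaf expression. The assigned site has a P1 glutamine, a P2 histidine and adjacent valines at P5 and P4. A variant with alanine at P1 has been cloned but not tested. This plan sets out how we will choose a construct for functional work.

NIa recognition depends strongly on a P4 valine and a small P1′ residue, and it can occasionally proceed without glutamine at P1. An alanine introduced at P1 can thus complete a new site when P5 is valine. We will not presume that the existing variant is resistant.

Sequence assessment. We will examine each variant from P8 to P3′, displacing the cut by one and two residues in both directions. A register will be flagged when P4 is valine and P1′ is alanine, glycine, serine or threonine. Asparagine at P6 or a basic P2 will count as supporting features.

Construct decision. The existing variant meets the rule one residue upstream, where the original P5 supplies P4, the histidine supplies P1 and the introduced alanine supplies P1′. We will therefore build a variant with alanine at both P2 and P1 and reassess it for newly created registers.

Comparison. Wild type and both variants will carry distinct N-terminal and C-terminal tags, so that an unstable product does not conceal cleavage. Each will be expressed in parallel with active and inactive forms of each protease. Separately expressed fragments will mark the expected sizes.

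Scoring. Resistance will mean that the substrate is expressed and neither tag detects fragments dependent on active protease. Increased full-length signal accompanied by fragments will be scored as partial cleavage, which is our expectation for the single variant. Products of wild-type size will not establish the cut position. Any claim about that position will require terminal sequencing or mass spectrometry.

Limitations. The upstream mechanism is inferred from little evidence. The double substitution has some support against turnip mosaic protease but has not been shown to block plum pox protease. We will score the enzymes separately and advance a construct only for use with an enzyme that it demonstrably resists.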